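A steady average particle size is easily misread as proof that a drug nanocrystal suspension is stable. Light scattering describes the prevailing small particles, while sparse needles, probably fed by dissolving fine crystals, can grow unnoticed. A summary of a mixture may speak only for its dominant part.

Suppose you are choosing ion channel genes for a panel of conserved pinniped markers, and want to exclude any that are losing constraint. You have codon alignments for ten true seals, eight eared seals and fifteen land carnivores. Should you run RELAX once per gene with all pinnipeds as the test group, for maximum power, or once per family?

The first option gives one number for a mixed population, so a change in one part can be diluted or outweighed by the rest. Here the number is K, the selection intensity, and a relaxing family is as easy to overlook as the needles. You could admit a decaying gene to your panel. Needles can escape sampling and call for microscopy, but your sequences are already in hand and need only relabelling.

We recommend the second option. A significant pooled K above 1, meaning intensification, can come from one family while the other is significantly relaxed. Test each family, including internal branches, against the same explicitly labelled land carnivores, leaving the other family unlabelled. Correct for multiple tests, treat nonsignificant results as inconclusive, and drop any gene that is relaxed in either family.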